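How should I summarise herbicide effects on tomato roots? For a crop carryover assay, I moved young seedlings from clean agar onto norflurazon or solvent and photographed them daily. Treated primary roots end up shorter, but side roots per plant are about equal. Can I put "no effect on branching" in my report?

Equal totals cannot establish that. Norflurazon inhibits phytoene desaturase, and in Arabidopsis, transfer onto such inhibitors increases laterals on existing root while suppressing them on new growth. These changes can cancel.

Find each tip's starting position in your first photograph. Count laterals above and below it separately through the series, particularly on days three and four, and compare counts and lengths with matching control segments. Scoring only new growth would miss any stimulation. Tomato may differ in pattern or timing, which your photographs will let you check.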